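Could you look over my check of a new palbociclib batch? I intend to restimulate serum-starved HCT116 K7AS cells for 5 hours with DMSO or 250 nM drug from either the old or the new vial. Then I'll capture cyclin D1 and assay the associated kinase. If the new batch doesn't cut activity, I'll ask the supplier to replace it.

You could end up returning good drug. Under these conditions, palbociclib reproducibly spares cyclin D1-associated activity and CDK4 T172 phosphorylation while lowering both in p21 precipitates, judging by blots read without densitometry. Divide each lysate between cyclin D1 and p21 antibodies, and keep the two results apart. Save some lysate for a pRb phospho-T826 blot, adding an unstimulated dish. Support for that readout is informal, so check that serum increases it and your old batch reduces it. Accept the new batch if it reduces phospho-T826 comparably, even if cyclin D1-associated activity persists.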